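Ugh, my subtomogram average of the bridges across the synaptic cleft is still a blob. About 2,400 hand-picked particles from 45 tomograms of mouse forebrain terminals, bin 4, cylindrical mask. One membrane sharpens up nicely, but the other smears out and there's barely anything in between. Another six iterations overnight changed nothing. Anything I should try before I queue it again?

My best bet is that the alignment is locking onto one membrane while cleft width varies between particles. Membranes dominate the correlation, so a few nanometres of variation will smear both the second membrane and the bridges. More iterations won't fix that.

Before requeuing, measure the membrane spacing for each aligned particle from a density profile along the membrane normal. Sort into groups about 2 to 3 nm wide and average each without further alignment. If the second membrane appears, you've found the problem. In isolated excitatory terminals, clefts can be wider where the postsynaptic side is an open membrane patch than where it's a sealed compartment, so label each terminal and refine the two sets separately if their spacings differ. Check too that all particles point from presynaptic to postsynaptic, since flipped ones blur any asymmetry.

Then recentre on the bridges and use a soft mask that excludes both membranes, or subtract the membrane density. Take starting angles from the bridge endpoints or membrane normal, restrict tilts to about 15 degrees and shifts to a few nanometres, and search the rotation around the bridge axis freely. Start with a reference filtered to 50 or 60 Å. Bin 4 is fine for now.

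If both membranes sharpen but the middle stays weak, the next suspect is mixed particles. Forebrain clefts contain many different, flexible adhesion complexes. Try three to five classes with a cleft mask and no alignment, repeated with different seeds. Classes that follow tomogram, defocus or orientation to the beam probably reflect imaging differences or the missing wedge.

It's also worth averaging the same number of random cleft positions. If your picks show a bridge before refinement and lose it afterwards, they're drifting and need tighter shift limits. If they look like the random set from the start, check the coordinates and revisit the picks in denoised tomograms.

With 2,400 mixed particles, a few low-resolution shapes would be a good result. If no class reproduces, measure bridge lengths, angles and spacing directly in the tomograms.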